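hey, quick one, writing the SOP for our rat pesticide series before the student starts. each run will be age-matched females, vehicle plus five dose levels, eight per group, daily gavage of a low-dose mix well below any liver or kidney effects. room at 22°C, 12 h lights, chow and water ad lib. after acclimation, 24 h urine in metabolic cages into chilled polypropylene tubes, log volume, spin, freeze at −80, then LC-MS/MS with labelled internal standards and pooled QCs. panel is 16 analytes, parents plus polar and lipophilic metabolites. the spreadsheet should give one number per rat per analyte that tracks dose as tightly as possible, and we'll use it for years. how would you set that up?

Urine output in rats drinking freely can range from roughly 8 to 25 mL a day. That threefold spread could rival the spacing between doses and far exceeds the roughly 10% analytical error expected with labelled standards. How the spreadsheet handles volume therefore matters greatly.

The obvious choice is concentration multiplied by volume. This suits polar metabolites that are filtered or secreted and then stay in the tubule, because extra water simply dilutes a fixed daily amount. Neutral, lipophilic compounds can behave differently. The kidney reabsorbs roughly 99% of filtered water, and a permeable molecule can follow it back within the minutes spent in the tubule. Its urinary concentration then stays near the free plasma concentration, while the amount excreted rises with flow. Multiplying by volume could thus introduce a threefold spread between equally exposed rats. A mixed panel probably includes both extremes and cases in between.

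Creatinine or specific gravity would not solve this, since each also applies one dilution correction to every analyte. Organ injury and saturated clearance are unlikely at these doses, matching age and sex limits differences in body size, and chilled collection limits degradation.

The best setup is probably a separate volume correction for each analyte. Using the forty dosed rats in the first run, regress log concentration on log volume with dose group as a factor, and call the negative of the volume slope b. Have the spreadsheet report concentration × (volume/15 mL)^b, retaining the raw values. Expect b near one for polar metabolites and nearer zero for readily reabsorbed compounds. As the one precaution, confirm on the second run that each exponent tracks dose better than plain daily amount before fixing it in the SOP, using one wherever it does not. The risk from a uniform correction is fairly convincing, though its size for each compound remains uncertain.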